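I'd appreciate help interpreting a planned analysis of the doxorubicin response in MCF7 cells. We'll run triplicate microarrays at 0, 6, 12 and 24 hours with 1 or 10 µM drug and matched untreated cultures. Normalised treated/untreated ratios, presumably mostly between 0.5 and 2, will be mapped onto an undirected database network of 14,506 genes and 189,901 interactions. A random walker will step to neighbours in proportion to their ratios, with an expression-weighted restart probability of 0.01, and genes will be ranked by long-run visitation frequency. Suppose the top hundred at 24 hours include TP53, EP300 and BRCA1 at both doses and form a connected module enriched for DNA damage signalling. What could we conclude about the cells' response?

The ranking depends on a competition between expression and connectivity, so their sizes need comparing. A restart probability of 0.01 gives about 100 steps between restarts, whereas a walker on a compact interaction network largely forgets its origin within roughly ten. The expression-weighted restart therefore contributes little. Without restarts, a gene's long-run visitation is proportional to its own ratio multiplied by the sum of its neighbours' ratios. That equals its ratio times its number of connections times its neighbours' mean ratio.

The network averages about 26 connections per gene, while heavily studied proteins such as TP53, EP300 and BRCA1 typically have several hundred. Expression ratios mostly span only fourfold, and their mean over many neighbours will be near one. As a rough illustration, an average gene induced twofold scores 52, an unchanged hub with 500 connections scores 500, and the same hub repressed by half still scores 250. Expression can reorder hubs but will seldom displace them.

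The module and its enrichment offer no independent support. Hubs tend to connect to one another, and DNA damage proteins are well represented among them, so a test against the whole genome could be significant without any drug. Agreement between doses is also expected because both use the same network. Doxorubicin does provoke a p53 response in MCF7 cells, which makes this output deceptively convincing.

The proposed result would therefore say little about the cells' response, because much the same list would probably appear with every ratio set to one. That baseline should be run first, with genes then scored by their visitation relative to it and assessed against ratios shuffled among genes on the fixed network. Enrichment that survives this correction, supported by induction of p53 targets such as CDKN1A, MDM2 and GADD45A, would justify conclusions about damage signalling and its dependence on dose and time.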